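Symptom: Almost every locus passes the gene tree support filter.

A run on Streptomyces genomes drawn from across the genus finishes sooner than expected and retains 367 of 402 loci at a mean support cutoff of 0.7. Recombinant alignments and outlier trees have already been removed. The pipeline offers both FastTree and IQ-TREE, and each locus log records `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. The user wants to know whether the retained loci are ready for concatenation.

Diagnosis: The loci are ready. A very high pass rate is suspect when FastTree supports are judged against a cutoff intended for IQ-TREE. FastTree's SH-like values tend to be much larger, which lets weak loci through. Here the logs show IQ-TREE with model selection and SH-aLRT, the combination for which 0.7 is a reasonable starting point. The `-fast` option shortens IQ-TREE's own search and does not call FastTree. The ordinary reading therefore holds: most of these loci give well-supported trees.

Action: Continue the normal workflow with the existing gene trees.

1. Keep the current scores. Each is the sum of a tree's internal branch supports, including zeros, divided by the number of those branches and then by 100. No rescoring or recalibration is called for.
2. Save a histogram of the scores and note that about 91% passed. There is no required rejection rate, so do not raise the cutoff merely to lose more loci.
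3. Concatenate the 367 retained alignments, matching sequences by genome name.
4. Infer the phylogeny in IQ-TREE with model selection. Launch several independent searches and take the result with the best likelihood, since a single search can stop at a local optimum.
5. Build a second tree from all 402 screened loci and compare the two. Expect them to be similar, because the matrices differ by only 35 loci. Their agreement says little about the value of filtering, but any clade that changes deserves cautious treatment.
6. Report the IQ-TREE version, the selected models, the support measure, the cutoff and the retained fraction.

Describe the loci as having met the support criterion, without claiming that the filter made the species tree more accurate. Reconsider the cutoff if a later run uses the FastTree option.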